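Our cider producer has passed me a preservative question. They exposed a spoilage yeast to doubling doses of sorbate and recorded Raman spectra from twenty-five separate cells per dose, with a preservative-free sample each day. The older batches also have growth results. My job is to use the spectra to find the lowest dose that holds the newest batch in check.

Ordinarily I'd average each dose and fit a linear model, but if cells shift opposite ways along one signature, averaging erases the response and no line separates both tails from the unchanged centre. Antibiotic-treated E. coli can do this. For yeast I don't know, so I'll inspect principal component histograms after subtracting each day's control mean from every cell.

If both tails appear, I'll train a radial-kernel support vector machine on individual differences, untreated versus inhibited, and find the lowest dose where most cells vote "affected". Withheld batches will show whether that beats averaging.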